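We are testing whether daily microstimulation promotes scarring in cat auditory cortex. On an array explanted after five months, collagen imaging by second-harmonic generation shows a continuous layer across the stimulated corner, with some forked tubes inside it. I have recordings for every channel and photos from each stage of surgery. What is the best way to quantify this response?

Vessels in native pia can be recognised in photographs taken before implantation, and your tubes may be those vessels. Pia dragged out with the array would masquerade as stimulation damage in any collagen measurement. Overlay a mirrored tracing of the tubes on that corner's pre-implant surface, trying wrong positions too, since the approach has barely been tested. Exclude matching membrane from your scar measurement and assess new growth separately. Then check that corner's recordings. Large spikes, including late ones, suggest that the tips penetrated and were covered during removal. Weak recordings leave penetration uncertain.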